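When your reference has already moved in the direction that you expect the treatment to go, you see only the remainder of the journey.

Think of a fungus whose only copy of a gene has been fitted with an off switch. You compare on with off. But the strain can be partly defective with the gene still on, possibly because its natural regulation is gone. Without the wild-type parent alongside, you underrate the gene.

Now think of a silencing screen, where you ask whether your RNA reduces a reporter relative to an irrelevant RNA. If the irrelevant one also reduces it, perhaps by hitting an unintended gene, a real loss looks like none. Each time, the comparator needed testing in its own right.

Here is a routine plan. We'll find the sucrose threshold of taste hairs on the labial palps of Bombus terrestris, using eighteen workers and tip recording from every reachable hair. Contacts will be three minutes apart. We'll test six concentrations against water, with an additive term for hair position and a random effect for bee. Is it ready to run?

Water stands where the switched-on strain and the irrelevant RNA stood, and a hair that fires to water has a head start. We know that this happens on a neighbouring mouthpart, the galea, where A-type hairs 4–6 from the tip fire more to water than hairs 1–3. Dissolved sugars can suppress that firing, so the comparison understates the sugar response and may put the threshold too high.

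The geneticists can fetch a better control, but we need quieter hairs. On the galea, that means hairs 1–3 in every bee, since water spikes can't be sorted from the main sugar neuron's, and neither subtraction nor a position term removes something that fades with concentration. The palps may differ, so run a pilot first. Map their water responses, and see whether a nonstimulating sugar such as lactose, taken past 10 mM, reduces them. Then fix the quietest positions for all eighteen bees before looking at sucrose.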